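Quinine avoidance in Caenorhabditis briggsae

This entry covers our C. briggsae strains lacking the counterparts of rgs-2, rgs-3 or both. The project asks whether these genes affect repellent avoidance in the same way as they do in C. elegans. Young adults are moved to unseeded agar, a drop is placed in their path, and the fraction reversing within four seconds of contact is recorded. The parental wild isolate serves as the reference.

1. Test every strain at 10, 30, 45 and 60 minutes off food. In C. elegans, single mutants turn from apparently defective to hypersensitive by about 30 minutes, while the double takes 45 to 60. One shared wait could therefore reverse your conclusion or suggest a false species difference.
2. Include the parental isolate at each time, because normal avoidance can also fade with hunger.
3. Use separate animals and staggered transfers, which prevent habituation and keep waits accurate.
4. Start with buffer, 1 mM and 10 mM quinine. The weak dose exposes hypersensitivity, and the strong dose exposes failure to respond.
5. Score at least 40 animals per condition over three days. This resolves only about 20 percentage points, so subtle effects need more.
6. Plot mutant minus time-matched parental response for each dose, and test for a genotype-by-time interaction. Whole curves help distinguish a delayed phenotype from an absent one.
7. Extend any rising curve, and confirm routine times with fresh animals. The C. elegans timings rest on thin evidence and may not carry over.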